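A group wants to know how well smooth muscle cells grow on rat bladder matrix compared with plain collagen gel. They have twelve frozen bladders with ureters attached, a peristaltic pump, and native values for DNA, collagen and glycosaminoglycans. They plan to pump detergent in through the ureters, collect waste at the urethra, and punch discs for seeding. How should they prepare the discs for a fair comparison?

Growth reflects what remains in each disc, so work backward to the washing.

Fluid accumulates at a rate equal to inflow minus outflow. The bladder therefore fills until its pressure equals flow multiplied by outlet resistance. A narrow urethra means a stretched wall and a pool whose turnover time, volume divided by flow, is long. Stretch probably damages matrix, while slow turnover may let DNA resettle, although this mechanism is unconfirmed. Expect filling to leave two to three times more DNA and lose over half the collagen and glycosaminoglycans. Poor growth could then reflect the preparation.

Lowering outlet resistance reduces both pressure and volume, so cut off the apex. Feed both ureters through 26-gauge needles at 3 ml/min, widening the opening if fluid collects. Run 1% Triton X-100 for 6 hours, deionized water for 1, 1% sodium dodecyl sulfate for 2, and deionized water for 24.

Before seeding, confirm that DAPI shows no nuclei, matrix content and thickness are near native, and a scaffold extract is not cytotoxic.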